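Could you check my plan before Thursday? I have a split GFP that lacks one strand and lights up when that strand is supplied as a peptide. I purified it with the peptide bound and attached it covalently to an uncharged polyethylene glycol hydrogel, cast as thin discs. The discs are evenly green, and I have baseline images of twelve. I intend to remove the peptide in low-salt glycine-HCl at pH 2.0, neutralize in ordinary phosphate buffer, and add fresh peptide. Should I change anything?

Go ahead with your usual buffers. Low salt causes trouble on positively charged supports such as Ultrabithorax fibers, where negative residues around the emptied GFP pocket appear to stick to the scaffold and block rebinding. Those fibers need 1.0–1.25 M NaCl during both stripping and refolding. Your hydrogel is uncharged, so that attraction is absent and there is nothing for the extra salt to screen. Strip, neutralize and incubate discs with and without fresh peptide. Compare both groups with their baseline images, and read the extra fluorescence in the peptide group as rebinding.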